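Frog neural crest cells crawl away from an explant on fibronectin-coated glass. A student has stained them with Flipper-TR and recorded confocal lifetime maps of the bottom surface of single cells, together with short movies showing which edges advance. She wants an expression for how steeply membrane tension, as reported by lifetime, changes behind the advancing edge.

Subtracting interior from edge lifetime could roughly double the gradient, or invent one. At distance d from the outline, suppose a fraction f(d) of the signal comes from unadhered membrane, which reads about 0.25 ns higher. Then, approximately,

τ(d) = a − G·d + (0.25 ns)·f(d).

The last term probably explains the 1–2 µm rim seen even at retracting edges, and it rivals the whole 0.2 ns gradient. Where f approaches zero, only the line remains. Therefore, fit G from about 3 to 10–12 µm inward, and check that retracting edges give nearly zero there.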